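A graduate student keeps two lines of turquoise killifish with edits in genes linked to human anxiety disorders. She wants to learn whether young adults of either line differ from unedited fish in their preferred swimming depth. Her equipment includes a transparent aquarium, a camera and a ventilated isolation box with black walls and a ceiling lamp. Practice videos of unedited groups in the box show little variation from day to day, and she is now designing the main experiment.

**Question 1. Most people would begin by filming all the genotypes in the box and counting fish near the floor. What could that miss?**

It could miss even a severe phenotype. Fish that dive because they overreact to open surroundings may swim normally once sheltered. Unedited fish can behave identically inside and outside, so steady controls offer no protection, and extra replicates only make the misleading null more precise. Counting at the floor can also overlook mutants that gather at the surface when enclosed.

**Question 2. How should she collect and analyse the data?**

Above all, she should test each line both in the box and exposed.

1. For exposure, she places the aquarium on a central table with an unobstructed view of the room, using about 400 lux overhead and a light panel 40 cm behind it.
2. For enclosure, she uses the same aquarium and water depth, with steady light of similar brightness.
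3. She chooses the number of groups from pilot variance, and uses new groups for each session or balances the order.
4. She gives each group of ten compatible fish five minutes to acclimatise, then films side-on for ten minutes.
5. She averages the proportions in the upper, middle and lower thirds, with the group as the replicate.
6. She computes D = edited mean − unedited mean for each setting, then the interaction D(exposed) − D(enclosed), all with confidence intervals.

**Question 3. What may she conclude, and what needs checking?**

She may report a negative for the named conditions only if both settings exclude a meaningful effect. A hit calls for an independent allele and a swimming endurance test to exclude weakness. Surface-dwelling should not be labelled low anxiety, since its meaning is unknown.

The rationale comes from a single zebrafish gene family, and shelter has not been separated from lighting or background. She should check its relevance to killifish with individual novel tank tests and by observing home tanks with and without covers.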